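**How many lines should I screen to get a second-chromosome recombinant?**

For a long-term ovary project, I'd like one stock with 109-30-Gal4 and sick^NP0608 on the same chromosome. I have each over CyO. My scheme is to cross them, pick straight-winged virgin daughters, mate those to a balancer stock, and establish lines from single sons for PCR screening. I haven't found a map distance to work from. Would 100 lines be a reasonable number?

Your scheme stalls before there are any lines to screen. The 109-30-Gal4 driver is an insertion in *sickie* (*sick*) itself, and it fails to complement the lethal sick^NP0608. The daughters in which recombination must occur would have two mutant *sick* chromosomes. You would normally expect a third of the first generation to be straight-winged, but here you should expect about none. Even a fertile escaper would rarely give a recombinant, because both insertions lie in one gene.

I would proceed like this.

1. Choose a route that avoids that female. To see expression, cross the driver to a UAS reporter. To reduce *sick* function, combine it with UAS-*sick* RNAi, restricted by temperature-sensitive Gal80 or marked clones.

2. If you need this particular allele, choose a follicle driver located elsewhere. You can locate an unmapped one by splinkerette PCR. Cut genomic DNA with BstYI, attach adaptors by ligation, amplify in two nested rounds and sequence the product. Confirm the host gene through complementation against a lethal allele and comparison with an independent Gal4 insertion there.

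3. Try each new combination on a small scale. Many drivers leave their host gene working, and the 109-30-Gal4 result covers just one allele, with no reported counts or lethal stage. From two CyO parents, getting n curly adults and no straight ones has probability (2/3)^n under full viability. That outcome caps the straight fraction at about 3/n with 95% confidence.

4. Expand only a cross whose desired class survives. If its viability relative to curly siblings is v, its share is f = v/(2 + v). You need about 2N/(Af) vials for N females at A adults per vial. For example, 20 females at 80 adults per vial and v = 0.5 would take 2.5 vials, so start at least three.

5. Include the same driver in every control, since any 109-30-Gal4 carrier already has one compromised *sick* copy.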